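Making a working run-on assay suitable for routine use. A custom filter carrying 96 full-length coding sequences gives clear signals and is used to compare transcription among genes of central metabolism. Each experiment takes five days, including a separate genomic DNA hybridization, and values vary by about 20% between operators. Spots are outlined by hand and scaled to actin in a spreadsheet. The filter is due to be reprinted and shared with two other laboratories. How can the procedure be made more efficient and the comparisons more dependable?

Use the reprint to replace the full-length coding sequences with probes of uniform length. Full-length probes can make long genes read too low, even after dividing by genomic DNA, probably because run-on labeling is skewed toward 3′ ends. I would use PCR products of about 300 to 400 bases, with similar GC content and a consistent distance from each gene's 3′ end. Check uniqueness carefully, because the TDH, ENO, ADH and HXT families cross-hybridize, and report inseparable paralogs together. Oligonucleotides of 60 to 70 bases are better if paralog or strand discrimination is essential, though they give less signal.

Print equal amounts in separated duplicate spots, with blanks and non-yeast DNA controls. Before ordering the full batch, test old and new designs with the same labeled RNA. Plot their ratio against coding sequence length, and check about ten genes, both short and long, by Pol II ChIP-qPCR, since uniform probes may not remove all the bias. This also shows how far earlier results can be trusted. If either design falls with length more steeply than ChIP, extend the ChIP to a few dozen genes and fit smooth length curves to each assay's log2 z-scores, separately for each design. Subtract the difference between the curves from the run-on scores, then convert back.

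To save time, hybridize genomic DNA to about three filters per print batch, and reuse their average for routine runs if they agree within roughly 10%. Freeze cell aliquots so that samples can be processed together, and test whether overnight hybridization preserves the ratios. Three days is a reasonable target.

Replace hand outlining with a fixed grid, constant spot size and local background subtraction, using a shared ImageJ macro. Have one script flag weak or saturated spots and scale to the geometric mean of six to eight reference genes that are stable in your conditions, since any error in actin currently passes into every value.

To locate the operator variation, have everyone quantify the same image, then process aliquots of the same culture. Disagreement that appears only in the second test calls for tighter control of harvest density, permeabilization, labeling time and washes.

Send both laboratories the protocol, script and frozen reference cells, and agree on acceptance limits beforehand, such as duplicate spots within 15%.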